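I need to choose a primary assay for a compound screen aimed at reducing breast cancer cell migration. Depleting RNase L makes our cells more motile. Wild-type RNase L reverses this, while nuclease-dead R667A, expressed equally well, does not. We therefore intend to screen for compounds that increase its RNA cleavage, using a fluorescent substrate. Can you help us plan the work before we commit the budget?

A mutant's failure to rescue reflects everything the substitution changed, including any effect on shape or partner binding. Your screen assumes that lost cleavage is the change that matters, so test that first. R667A can fail to restrain migration where Y312A, which is inactive through defective binding of the activator 2-5A, works like wild type.

Express wild type, R667A, Y312A and residues 1–335 at matched levels, preferably in knockout cells. That fragment keeps the interaction domain whole and lacks the nuclease. For each, measure migration and ribosomal RNA cleavage after 2-5A transfection.

If Y312A is inactive and rescues, a cleavage screen probably selects for the wrong property, and you should screen on migration itself. Rescue by the fragment would strengthen that decision, since Y312A could retain weak or selective cleavage that a bulk assay misses. If all the inactive variants fail, the cleavage screen is a more reasonable bet, though its premise remains unproven.

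The evidence for cleavage-independent control of migration is thin and rests on one mutant, so let the panel in your own cells decide.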